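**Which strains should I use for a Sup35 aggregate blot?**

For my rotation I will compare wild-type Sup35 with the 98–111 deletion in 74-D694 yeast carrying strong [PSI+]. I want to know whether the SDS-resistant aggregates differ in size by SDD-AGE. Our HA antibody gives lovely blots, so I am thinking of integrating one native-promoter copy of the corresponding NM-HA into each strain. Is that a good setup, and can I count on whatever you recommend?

**Best answer**

Leave out NM-HA and probe the original strains with anti-Sup35. Match their Sup35 levels, run them side by side, and repeat from fresh cultures. This deletion makes aggregates slightly larger, and the matching fragment wipes out that difference, even at single copy. Your proposed blot would make the mutant look normal.

If you need HA, integrate full-length Sup35 with three HA epitopes between the M and C domains, using each strain's own allele.

Can you count on that? For this deletion, variant and background, the full-length tracer is known to preserve the shift, so it is more than a hopeful suggestion. It is not a guarantee for your newly built strains, because you are still adding a copy of Sup35. Run them beside the untagged pair and look for a shift of the same direction and roughly the same size.

Base your size claim on the untagged lanes, and move to the full-length tag once it agrees with them.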